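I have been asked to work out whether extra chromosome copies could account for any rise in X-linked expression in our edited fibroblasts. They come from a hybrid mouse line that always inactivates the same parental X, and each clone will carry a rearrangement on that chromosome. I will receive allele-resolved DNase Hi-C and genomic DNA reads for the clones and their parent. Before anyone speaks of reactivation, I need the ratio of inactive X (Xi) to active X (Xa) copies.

My first instinct is to treat every Hi-C read as coverage, but that overstates the Xi by around 10–20%, even after genome-wide normalization. It would look like an extra Xi in as many as a fifth of the cells, and I could wrongly explain away real reactivation. The surplus sits in cis pairs, those within a chromosome, so the essential choice is to count only trans pairs, those between chromosomes.

Could I just divide by the parent? No, because an edited clone can be more inflated than its parent. That difference might come from folding or from something about the clone or library, and either would leave me with a false excess. Each library needs its own normalization.

1. I will keep primary alignments with mapping quality of at least 30 and remove duplicate pairs.
2. I will retain allele-assigned pairs joining different chromosomes, then tally read ends by chromosome and parent.
3. Calling the Xi parent's counts I and the Xa parent's counts A, I will compute Xi/Xa = [I(X)/A(X)] / [I(genome)/A(genome)]. One copy of each should give a value within a few percent of 1.
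4. I will look at every autosome's allelic ratio, since an aneuploid autosome can move my denominator.
5. I will repeat the calculation with all pairs and with the genomic DNA. An excess appearing only with all pairs points to cis bias. Where trans pairs and DNA conflict, the DNA wins.
6. I will request X-paint FISH or a karyotype for any apparent imbalance, since I cannot be sure how faithfully trans counts follow a real gain or a mixed population. Seeing the chromosomes also separates 1:1 from 2:2, which my ratio cannot do.

I will report the trans ratios, and pursue reactivation in the clones where both those and the DNA show balanced X chromosomes.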